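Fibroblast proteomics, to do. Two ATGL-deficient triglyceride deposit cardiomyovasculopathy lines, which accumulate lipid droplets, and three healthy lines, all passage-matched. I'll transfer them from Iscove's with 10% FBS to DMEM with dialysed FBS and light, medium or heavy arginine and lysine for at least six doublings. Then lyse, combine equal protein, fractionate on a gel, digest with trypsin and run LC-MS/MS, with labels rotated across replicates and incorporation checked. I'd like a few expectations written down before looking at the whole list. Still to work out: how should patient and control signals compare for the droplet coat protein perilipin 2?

Perilipin 2 should be clearly higher in both patient lines than in the controls, with the difference following the cell line through each label rotation. I'd guess severalfold, but the direction is much firmer than the size.

ATGL catalyses the first step of triglyceride breakdown, so patient cells retain droplets. Perilipin 2 is stable when bound to droplets and rapidly degraded when unbound, so more droplet surface means more protein per unit of total lysate.

Could six doublings in dialysed serum empty the droplets? That would require their lipid supply to fall away. Dialysis removes small solutes such as amino acids but largely retains lipoproteins and albumin-bound fatty acids, and DMEM supplies glucose for lipid synthesis. Patient cells will keep making triglyceride that they cannot readily break down, replenishing their stores as they divide. Controls get the same medium and can turn theirs over, so the contrast should persist.

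Expectation to record: perilipin 2 patient/control ratio well above 1 in both lines, a useful positive control for the whole list.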